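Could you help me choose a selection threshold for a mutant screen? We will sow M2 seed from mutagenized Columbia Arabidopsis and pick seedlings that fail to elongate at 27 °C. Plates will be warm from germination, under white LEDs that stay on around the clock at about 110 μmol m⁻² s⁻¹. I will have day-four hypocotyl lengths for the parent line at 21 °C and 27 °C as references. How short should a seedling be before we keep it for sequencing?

A threshold is useful only if warm and cool parents are well separated, and your lighting will push them together. Bright continuous white light, acting largely through CRY1, leaves seedlings warmed from germination only about a fifth longer than controls. Picking the shortest would fill your trays with normal plants.

First grow the parent at both temperatures for four days, at your current intensity and at 10 μmol m⁻² s⁻¹. In the dim light, expect warm seedlings to be about two and a half times as long as cool ones. Plot individual lengths, and calculate the percent increase at each intensity.

If the screen must stay bright, pilot eight-hour days instead. Another choice is continuous light at 100, with four days at 21 °C before half the plates spend four days at 27 °C.

Unless your present setting proves to give a strong response, screen at 10. Set the threshold from the parental distributions in that light, and retest the candidates' progeny under identical conditions before sequencing.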